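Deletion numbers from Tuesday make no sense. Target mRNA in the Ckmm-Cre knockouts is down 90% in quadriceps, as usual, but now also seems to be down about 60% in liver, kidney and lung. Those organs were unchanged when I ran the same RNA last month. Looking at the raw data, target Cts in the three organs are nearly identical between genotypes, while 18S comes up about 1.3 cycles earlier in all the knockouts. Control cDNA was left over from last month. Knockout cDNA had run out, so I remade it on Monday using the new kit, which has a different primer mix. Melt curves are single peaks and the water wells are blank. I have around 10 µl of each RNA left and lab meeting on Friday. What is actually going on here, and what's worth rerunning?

This is almost certainly a reverse transcription batch effect, and your knockout is fine. All the knockout cDNA was made with the new kit and all the control cDNA with the old one, so kit and genotype are completely confounded. An 18S signal 1.3 cycles earlier means about 2.5 times more reference, which makes an unchanged target appear 60% lower. That accounts for the whole effect.

The primer mix is the likeliest cause. Because 18S is not polyadenylated, its cDNA yield depends heavily on random priming, so a different balance of random primers and oligo(dT) can shift it without moving your target. Different RNA input or cDNA dilution is less likely, since either should move both genes.

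Remake cDNA from both genotypes together, with one kit, one master mix and equal RNA input. Measure the RNA first, then use about 500 ng per reaction, or 100 to 200 ng if it is scarce, keeping at least half in reserve. Include quadriceps, because its 90% figure comes from the same mismatched comparison. Run both genotypes on the same plate for each organ, with a no-RT control, and measure the target, 18S and an mRNA reference such as Rplp0 or Hprt. Dilute the cDNA further for 18S if it comes up before about cycle 10. This should take a day, and I'd expect the three organs to return to control levels.

For a quick check that uses no RNA, run the mRNA reference on your existing cDNA. If the loss disappears with that normalization, 18S is the culprit, though I'd still use matched cDNA for the final figure. If the 18S gap survives the remake, recheck RNA concentration and integrity and use two stable mRNA references.

If the rerun isn't ready by Friday, show last month's results and leave out Tuesday's fold changes. In future, remake the whole comparison set whenever any cDNA runs out.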